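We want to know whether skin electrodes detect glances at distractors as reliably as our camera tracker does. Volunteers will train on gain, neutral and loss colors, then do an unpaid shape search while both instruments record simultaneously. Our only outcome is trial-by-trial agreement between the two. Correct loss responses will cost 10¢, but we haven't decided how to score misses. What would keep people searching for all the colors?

Fatigue often muddies an instrument comparison, but simultaneous recording gives both devices the same tired eyes.

Your open choice does affect what the training means. When failure costs more than success, a nominal penalty rewards succeeding. Charging 20¢ for a miss makes finding the loss color worth 10¢, and later glances toward it would probably owe something to that saving. This would undermine a claim that costly colors capture attention.

You, however, are asking only whether two devices register the same movement. Whatever taught the eye to go there, both are measuring that one glance, so relative reward may well operate without changing your answer.

Use the conventional schedule, with 10¢ deducted for a correct loss response and 20¢ for a miss. It gives people a clear reason to keep looking for that color. Then score agreement across the test trials as you intended.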